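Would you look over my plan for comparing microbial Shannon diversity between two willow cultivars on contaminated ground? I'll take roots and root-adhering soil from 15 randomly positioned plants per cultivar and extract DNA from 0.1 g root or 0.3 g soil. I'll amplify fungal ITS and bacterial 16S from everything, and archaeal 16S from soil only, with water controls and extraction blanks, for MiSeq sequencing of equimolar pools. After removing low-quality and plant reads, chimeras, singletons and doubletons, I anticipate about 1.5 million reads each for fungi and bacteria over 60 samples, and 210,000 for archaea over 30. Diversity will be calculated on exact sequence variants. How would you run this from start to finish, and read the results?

Let's start by dividing up the reads: we have about 25,000 per sample for fungi and bacteria, and 7,000 for archaea. Will we miss rare variants? Certainly, especially among soil bacteria. But Shannon weights variants by abundance, so the missing tail contributes little. To distort our comparison, it would have to hold a sizeable share of the community and differ between cultivars. At these depths we expect a small, largely shared underestimate, and soil archaea are usually much less diverse, so 7,000 should be ample. Dropping singletons and doubletons likewise matters far more for richness than for Shannon.

Could plant DNA starve the root libraries? Plastid and mitochondrial sequences can take many 16S reads, but our totals already exclude them. Individual roots would need to fall to a couple of thousand reads or fewer before we worried much, and the per-sample counts will show that.

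At the bench, we collect adhering soil and wash roots consistently, freeze promptly, and mix cultivars across extraction and PCR batches. We sequence the blanks with the pools, trim primers, denoise each marker separately, and preserve ITS length variation. After removing chimeras, plant reads and evident contaminants, we apply the same rare-variant filter throughout. We then plot Shannon against depth, choose a common depth on the plateau for each marker and compartment, and average over repeated subsamples.

The plan is sound as it stands. We make five cultivar comparisons, covering fungi and bacteria in roots and soil and archaea in soil, each with 15 plants per cultivar. Welch tests with adjustment for the five comparisons will do, reported with differences and confidence intervals. A higher Shannon value means a richer or more even community of sequence variants, and a difference of 0.3 in natural-log units means about 35% more effective variants. We interpret each result within its own marker and compartment, remembering that equal diversity can accompany different membership.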